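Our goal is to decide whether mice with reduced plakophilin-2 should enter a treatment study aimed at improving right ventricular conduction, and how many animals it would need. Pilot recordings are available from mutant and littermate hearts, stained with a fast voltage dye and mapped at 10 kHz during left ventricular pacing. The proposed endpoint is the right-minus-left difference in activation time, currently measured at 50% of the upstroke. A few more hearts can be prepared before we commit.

We will inspect the pilot upstrokes and retime them by their derivative before calculating any effect size. The thin right wall often shows a fast rise and then a slower phase, probably septal in origin, that makes the 50% time about 2 ms late. Genotypes could differ in wall thickness or activation sequence, so the bias need not cancel, and we could end up designing a study to treat an artifact.

1. We will verify that each file retains its full sampling rate. Downsampling, like a slow indicator, would blur the phases.
2. Minimally filtered upstrokes will be classified as uniform, slow foot then fast rise, or fast rise then slow phase. We will overlay the classes on the activation maps and flag late areas belonging to the last class.
3. Activation at every site will be recomputed as the peak of the Savitzky–Golay derivative. We will choose the shortest window with a stable peak and confirm that it marks the initial fast phase.
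4. We will map the 50% time minus the derivative time, then recalculate delays and velocities for each genotype. Retiming removes roughly half the error, so a residual near 1 ms remains suspect.
5. In the additional hearts, we will record simultaneous unipolar electrograms and time their steepest downstroke. Error will be the mean time of the surrounding optical sites minus the electrode time. We will summarize it by region and shape within genotype, because whole-heart averages dilute it. Uniform upstrokes should have errors near zero.

The expected error sizes have limited support and will not be subtracted from our data. The treatment study will proceed if the genotype difference is confirmed electrically, with animal numbers based on that difference and its variability. Until then, we will report both optical timings and will not treat a 1–2 ms lag with two-phase upstrokes as a therapeutic target.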